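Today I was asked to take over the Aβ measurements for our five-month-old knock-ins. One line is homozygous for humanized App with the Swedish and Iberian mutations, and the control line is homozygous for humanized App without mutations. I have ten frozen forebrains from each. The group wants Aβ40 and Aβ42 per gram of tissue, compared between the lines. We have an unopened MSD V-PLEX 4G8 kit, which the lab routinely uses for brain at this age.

I should use the kit we have, with its supplied calibrators, and compare the concentrations directly.

I would hesitate if a mutation changed the stretch of peptide that an antibody binds. Arctic does that to 4G8. With an Arctic line I would compare detectors on pooled extracts, since the epitope map can't say which will be more sensitive, and I would want mutant standards for absolute values.

These mice carry Swedish and Iberian, though. Swedish sits just before the start of Aβ, and Iberian lies beyond the end of Aβ42. They change how the precursor is cut, but the Aβ40 and Aβ42 released have the ordinary human sequence. Both lines therefore match each other and the calibrators, and I have no reason to buy another kit or custom peptides.

That leaves the routine work:

1. I'll weigh each forebrain, homogenize it in Tris-buffered saline and collect the supernatant after an hour at 100,000 g. The pellet then gets 5 M guanidine for three hours.
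2. I'll find the working dilutions on a few wells, beginning with undiluted supernatant and a 1:20 dilution of the pellet extract.
3. I'll put equal guanidine into the corresponding standards, so 250 mM if I stay at 1:20.
4. I'll do our normal linearity and spike checks for each analyte, then run duplicates with the two lines interleaved across the plate. Anything below the quantification limit will be flagged.
5. I'll multiply each reading by its dilution factor and extract volume, then divide by tissue mass. The table will show both peptides and Aβ42/Aβ40 for each fraction.

If the mutant line has a higher ratio and the quality checks pass, I can report that as a real difference in the peptides present. The antibodies are binding the same molecules in both sets of mice.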